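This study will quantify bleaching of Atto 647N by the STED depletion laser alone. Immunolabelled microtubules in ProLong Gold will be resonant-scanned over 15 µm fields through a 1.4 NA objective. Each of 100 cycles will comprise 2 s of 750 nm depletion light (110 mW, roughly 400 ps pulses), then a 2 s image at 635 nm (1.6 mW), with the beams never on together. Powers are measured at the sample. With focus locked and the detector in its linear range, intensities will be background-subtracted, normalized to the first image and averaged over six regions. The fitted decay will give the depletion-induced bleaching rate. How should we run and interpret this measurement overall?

Each cycle contains two exposures that can bleach the dye, and separating them in time does not separate their contributions to the decay. Could the readout be gentle enough to ignore? At 1.6 mW through a 1.4 NA objective, the 635 nm focus delivers roughly 1 MW/cm² near the absorption peak, for 200 s of scanning in total. Ground-state Atto 647N absorbs very little at 750 nm, so imaging could cause much or even most of the loss despite its lower power. Normalizing and averaging will not remove that.

We will therefore run identical cycles on six fresh regions with the depletion beam shuttered. Dividing the depletion curve by this control, or subtracting the rate constants if both decays are exponential, will isolate the extra loss. If the difference is small compared with the scatter, we will lower the imaging power or image less often.

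The original fit gives the combined bleaching rate. Only the excess over the imaging-only control should be reported as depletion-induced bleaching.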